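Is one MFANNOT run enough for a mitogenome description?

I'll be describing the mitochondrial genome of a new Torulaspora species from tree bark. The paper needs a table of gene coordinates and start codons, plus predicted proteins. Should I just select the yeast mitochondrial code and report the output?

Selecting table 3 is the natural first move, but MFANNOT can then call AUA starts and misplace 5′ ends.

Run your genome and the curated Saccharomyces cerevisiae reference with tables 3 and 4, checking unedited starts against curated homologs. Where table 4 recovers conserved AUGs, try its coordinates, hand-correcting any remaining truncations or extensions.

Then infer your species' code, for instance with Codetta. Translate separately, using table 3 if CUN means threonine (an approximation if AUA lacks support as methionine) and table 4 otherwise. Report those checked coordinates and proteins.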